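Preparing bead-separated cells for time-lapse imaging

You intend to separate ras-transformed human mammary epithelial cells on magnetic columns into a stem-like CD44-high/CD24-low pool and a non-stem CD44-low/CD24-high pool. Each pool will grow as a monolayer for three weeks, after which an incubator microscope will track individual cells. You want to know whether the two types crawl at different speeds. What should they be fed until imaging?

Start with complete medium containing serum. Serum-free mammosphere medium seems the natural way to protect stemness, but in attached cultures of sorted HMLER cells, the stem-like fraction becomes mixed with epithelial cells within two weeks and the non-stem fraction dies. You would be tracking a mixture with nothing to compare it against. With complete medium, both phenotypes last about a month.

The evidence is limited to that one line and results differ between labs, so test your own pools as follows.

1. Measure purity by flow cytometry after the columns, and save the profiles and photographs. Aim for high purity. Above 99.5% is known to work.
2. Prepare DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. Include 1 µg/mL puromycin only if the line is resistant.
3. Keep each pool attached for 14 days in this medium, in parallel with any alternative you are considering.
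4. Compare viability, shape and CD44/CD24 staining with the freshly separated cells. The stem-like pool should remain mesenchymal and CD24-low, and the other epithelial and CD24-high.
5. Stain again on imaging day, setting the gates with parental cells.

If epithelial islands appear or CD24 rises in the stem-like pool, check the medium before repeating the separation. The new cells may come from differentiation or from rare cells that slipped through the column, so their presence alone does not show that the separation failed.

If the non-stem pool is dying, check whether it is being fed mammosphere medium, meaning MEBM with B27, EGF, insulin, hydrocortisone and β-mercaptoethanol. How other serum-free recipes behave is not established.

If no medium keeps both pools alive and distinct, image soon after separation. Otherwise, expand in complete medium once it has passed your comparison.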